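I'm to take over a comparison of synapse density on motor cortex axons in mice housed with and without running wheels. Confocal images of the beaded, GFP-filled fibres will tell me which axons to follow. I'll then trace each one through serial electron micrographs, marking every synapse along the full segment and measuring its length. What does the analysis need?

Trouble arises when fluorescent swellings stand in for synapses, since some have none and synapses between them get missed, to an extent that differs between labs. That kind of count needs checking. Here, though, fluorescence only picks out the axon. I'll see the synapses themselves along its whole traced length, so an empty swelling adds nothing and a shaft synapse is counted like any other. I'll divide synapses by traced length, summarise the values for each mouse, and compare the two housing groups as usual.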